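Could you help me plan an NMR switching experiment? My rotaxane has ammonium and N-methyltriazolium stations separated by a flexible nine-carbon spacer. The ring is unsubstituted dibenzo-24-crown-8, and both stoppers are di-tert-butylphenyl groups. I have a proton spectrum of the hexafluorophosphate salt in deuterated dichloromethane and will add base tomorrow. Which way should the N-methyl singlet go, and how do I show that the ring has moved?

Predict an upfield move for the N–CH₃, using ordinary crown shuttles as your reference. The direction reverses when the crown carries a flexibly tethered porphyrin, probably because the protonated dication folds that group against the vacant triazolium and shuttling removes its shielding. Your ring is unsubstituted, so it has no such group to bring into contact, however much the spacer bends. The methyl should simply gain shielding from the crown's benzene rings when they arrive.

Then carry out the standard experiment.

1. Assign the starting spectrum. Locate the N–CH₃, the triazolium C–H, the CH₂ adjacent to it, and the CH₂ groups on both sides of the ammonium. Use COSY, HSQC or HMBC where the crown's signals overlap them.

2. Add a non-nucleophilic base in small portions until the starting signals have gone. Keep the solvent and temperature fixed, and the concentration nearly so, to make the spectra comparable.

3. Subtract each protonated shift from its deprotonated value. The methyl difference should be negative. If you lose the singlet among other peaks, find it by HSQC.

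4. Confirm the position at both stations. The triazolium C–H and its adjacent CH₂ should move downfield as they interact with the crown oxygens. The methylenes beside the former ammonium should move upfield by roughly 1 ppm. Take finer expectations from a similar undecorated shuttle in the same solvent.

5. Add acid and check that the original pattern returns, allowing for small differences if the counterion changes.

If these signals agree, report reversible shuttling, with the upfield methyl as supporting evidence. You need neither a conformer search nor an additional control rotaxane to answer this question. If they disagree, check the assignments, the extent of deprotonation and the purity of the sample first.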